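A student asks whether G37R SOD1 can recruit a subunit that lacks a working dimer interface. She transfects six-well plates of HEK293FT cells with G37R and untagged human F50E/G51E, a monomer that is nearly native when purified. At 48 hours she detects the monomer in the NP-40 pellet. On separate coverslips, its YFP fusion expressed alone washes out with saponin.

Does her pellet demonstrate recruitment? It does not. Overexpressed alone under these conditions, the untagged monomer becomes about as insoluble as the ALS mutant A4V.

Why is the washout misleading? It shows that a tagged protein can diffuse away, which does not predict how the untagged protein fractionates in detergent.

What should she do first? She should fractionate untagged monomer without G37R under matched conditions, beside wild type and A4V, and divide each pellet signal by its supernatant signal. Only a baseline near wild type makes appearance in the pellet informative.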